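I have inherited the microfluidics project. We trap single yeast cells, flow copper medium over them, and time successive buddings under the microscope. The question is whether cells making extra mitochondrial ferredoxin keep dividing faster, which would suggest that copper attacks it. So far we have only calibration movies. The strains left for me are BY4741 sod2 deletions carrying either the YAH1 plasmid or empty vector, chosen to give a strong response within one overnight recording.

The sod2 deletion is what stops me. Without mitochondrial superoxide dismutase, extra ferredoxin can make copper more toxic, probably because its fragile clusters release iron. I could film a real target and watch it slow division. Removing methionine sulfoxide reductases would be no remedy, because that erases the protection.

Jumping to a robust strain such as W303 could hide the benefit too. I want plain BY4741, whose faulty Hap1 mildly weakens respiratory gene expression while its antioxidant genes remain in place.

I will transform it with both plasmids, find a copper level that lengthens the control's budding interval without arresting it, and film treated and untreated cells on three separate days. I will estimate division rates as ln(2) divided by the interval and compare them with empty vector.

The background effect has little evidence behind it, so I will add HAP1-complemented chambers. Losing protection there would not clear ferredoxin. In those cells I would test a weakened allele under barely inhibitory copper. Calling it a target will also require measuring iron loss from the protein.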